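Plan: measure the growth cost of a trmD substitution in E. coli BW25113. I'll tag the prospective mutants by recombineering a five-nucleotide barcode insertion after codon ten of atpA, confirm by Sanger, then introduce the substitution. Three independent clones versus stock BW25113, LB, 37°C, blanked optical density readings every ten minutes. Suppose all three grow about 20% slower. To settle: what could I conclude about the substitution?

A barcode serves as a neutral label only if it leaves its insertion site functional. Codons are read in threes, so five extra nucleotides after codon ten shift the frame of atpA and eliminate the alpha subunit of ATP synthase. Premature termination may also reduce expression of the downstream atpG, atpD and atpC genes.

Could that account for a 20% slowdown? It readily could. Cells without ATP synthase remain viable but lose oxidative phosphorylation, and they grow more slowly and to lower density in LB. All three clones carry this defect and stock BW25113 does not, so agreement between clones cannot separate the barcode from the substitution.

I could therefore conclude nothing about the cost of the trmD substitution itself. It might be neutral, with the barcode causing the entire difference.

I will rebuild with no barcode, or put it at a neutral intergenic site in both mutant and control. Testing the barcode-only intermediate would reveal the tag's cost, but any additional trmD effect would apply only to that energy-limited background.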